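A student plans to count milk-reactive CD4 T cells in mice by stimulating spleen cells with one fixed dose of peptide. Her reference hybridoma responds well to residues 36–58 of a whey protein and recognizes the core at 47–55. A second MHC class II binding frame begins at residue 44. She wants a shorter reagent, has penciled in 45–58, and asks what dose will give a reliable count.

A hasty count with 45–58 could come out too low, because the cut may weaken the peptide severalfold.

**1. Which peptide should she order?**

She should order 43–58, with its core and flank native. The first core position, P1, is 47, and the default start is four residues earlier, at P-4. Starting at 45 preserves the conserved backbone contacts at P-2 and P-1, but more distant residues can also support stimulation. Glycines only partly replace them.

**2. Shouldn't she remove the second frame's anchor at 44?**

She should keep it unless testing shows that removal helps. That residue also belongs to her epitope's flank, and losing it can cost more than competition does.

**3. How should she choose the dose?**

She should titrate the parent alongside peptides starting at 43, 44 and 45, with identical C-termini and end chemistry. Fitting response = baseline + (maximum − baseline) × dose / (EC50 + dose) shows which ones repeatedly preserve both EC50 and maximum. She can then confirm a plateau dose on spleen cells. Extra peptide cannot repair a lower maximum. The P-4 default rests mainly on one epitope, so this check matters.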